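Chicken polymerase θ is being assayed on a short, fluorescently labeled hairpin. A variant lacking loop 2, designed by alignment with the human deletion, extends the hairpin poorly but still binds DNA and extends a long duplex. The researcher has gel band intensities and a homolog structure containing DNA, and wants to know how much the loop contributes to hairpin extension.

First map both deletion endpoints onto the structure and mark primer contacts, especially any boundary arginine, so that hinge and body can be altered separately.

At low conversion, product is roughly proportional to activity multiplied by enzyme concentration. Titrate over a thousandfold range and define R as mutant concentration divided by wild-type concentration at equal conversion and time.

Suppose losing the body costs a factor B and losing the hinge contact costs H. If they act independently, the copied deletion gives R = B × H. One measurement cannot determine both factors, and even a huge R allows B = 1. Binding and long-duplex extension do not resolve this, because a primer contact might matter mainly for catalysis on difficult substrates.

Three constructs supply the missing equations. An interior deletion sparing all contacts gives R ≈ B. Restoring only the arginine to the copied deletion also gives R ≈ B. Changing it to alanine in intact protein gives R ≈ H.

If only the last is impaired, blame the hinge. If the first two are folded but impaired, the body probably contributes on this hairpin. Independence is an assumption, so check B × H against the original deletion.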